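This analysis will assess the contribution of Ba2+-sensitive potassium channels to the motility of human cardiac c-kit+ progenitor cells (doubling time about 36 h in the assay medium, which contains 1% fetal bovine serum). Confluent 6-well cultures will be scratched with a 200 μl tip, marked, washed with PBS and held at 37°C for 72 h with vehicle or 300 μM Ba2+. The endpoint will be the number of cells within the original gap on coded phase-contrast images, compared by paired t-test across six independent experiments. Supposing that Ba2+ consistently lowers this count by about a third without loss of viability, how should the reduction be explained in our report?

Let's draw the gap and ask how a cell comes to be in it. It either crawls in or is born there, and our final image counts both. With a 36 h doubling time, 72 h allows two doublings. We can't rely on low serum to prevent this, because that doubling time already applies to the 1% serum medium. Contact inhibition may slow the intact monolayer, but cells entering the gap are released from it.

Could division alone account for a drop of a third? A cell that enters early would yield about four cells in vehicle. If Ba2+ lengthened the doubling time to roughly 51 h, it would yield about 2.7, which is a third fewer with no change in movement. Later arrivals have less time to divide, but even with steady entry, we can roughly estimate that division supplies half of the final count. Halving the division rate would then give close to the observed reduction.

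That is a plausible effect, since blocking inward-rectifier potassium channels can depolarize cells, and membrane potential can influence cell-cycle progression. Preserved viability doesn't exclude it, because a cell that divides slowly is still alive. Likewise, the paired test can establish that the count fell without telling us which process changed.

We should therefore report that "300 μM Ba2+ reduced repopulation of the scratch by about one third at 72 h without loss of viability, which could reflect reduced migration, reduced proliferation or both." We cannot yet attribute it to motility. To separate the two, we can repeat the assay over about 6–8 h or track individual cells by time-lapse, and measure EdU incorporation and cell growth with and without Ba2+ in the same medium. Only a deficit that persists when division contributes little would support a role for Ba2+-sensitive channels in motility.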